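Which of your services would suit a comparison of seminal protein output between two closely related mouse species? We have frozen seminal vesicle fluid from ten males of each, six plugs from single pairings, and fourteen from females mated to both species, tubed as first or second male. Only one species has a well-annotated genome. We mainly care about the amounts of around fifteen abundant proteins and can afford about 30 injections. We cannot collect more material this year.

Label-free quantitative LC-MS/MS on the seminal vesicle fluid is the best fit, ideally using data-independent acquisition. I'd spend 20 injections on the individual males, four on a pooled quality control and six on the single-pairing plugs, with species randomised through preparation and running. Those plugs offer a supporting check on what is transferred.

Keep the fourteen double-mating plugs frozen. Successive ejaculates can mix or displace one another, so the first and second male labels don't reliably identify species.

The uneven annotation could make proteins look scarcer in the less studied species simply because their sequences differ. Quantify using only peptides identical in both species and unique to one protein, ideally at least three each. Public sequence reads or error-tolerant searching can help identify the divergent ones. Seminal proteins evolve quickly, so check your fifteen before booking. If several lack shared peptides, or you need absolute amounts, choose targeted parallel reaction monitoring with labelled standards for each species, which adds cost and lead time.

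Equal protein loading measures composition, so output per male also needs the total fluid volume or mass and its protein concentration. Send any such records with your protein list and storage buffer details. Avoid thawing to aliquot, as the fluid clots readily and is best solubilised whole in strong denaturant.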